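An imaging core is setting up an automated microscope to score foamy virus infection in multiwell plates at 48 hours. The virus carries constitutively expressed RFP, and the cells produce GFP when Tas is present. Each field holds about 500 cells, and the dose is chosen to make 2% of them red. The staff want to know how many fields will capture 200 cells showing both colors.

Each field contains 500 × 0.02 = 10 red cells. Redness needs no Tas, so it includes silent or defective genomes, and only a share p also turns green. Thus, fields = 200/(10 × p). Guessing a half gives 40 fields, but expect nearer a tenth, which requires 200. That expectation is thinly supported, so check it in pilot wells.

Record both red counts and green share. Inhibiting Tas expression mainly lowers the share here. Tas-linked RFP would leave the inactive majority invisible, so inhibition would lower red counts while overlap stayed high.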